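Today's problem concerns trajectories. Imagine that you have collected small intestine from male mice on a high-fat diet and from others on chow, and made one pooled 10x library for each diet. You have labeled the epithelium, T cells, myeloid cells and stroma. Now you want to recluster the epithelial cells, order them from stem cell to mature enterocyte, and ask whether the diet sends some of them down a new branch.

These data come from two separate captures and preparations, and every cell inherits the quirks of its own. In mice, one such quirk can be a rise in Cmss1 and Cdk8 across the library. Standard exclusion lists overlook them, PCA picks them up, and your trajectory software may draw the resulting split as a branch.

So ask the T cells, myeloid cells and stroma first. Within each, and within the epithelium, compare the libraries. Which genes change more than twofold, in the same direction, every time? If they form a metabolic program, leave them, because diet could do that. If they are a few unrelated names, suspect the library.

Take those out of your variable features, along with Cmss1, Cdk8, Gm42418, Malat1 and the usual exclusions, without deleting counts. Then scale, run PCA, cluster and fit the trajectory. Our evidence on these genes is only observational, so repeat with them included and compare loadings, markers and library composition. A credible branch persists with sensible markers. To pin it on diet, you need replicate libraries.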